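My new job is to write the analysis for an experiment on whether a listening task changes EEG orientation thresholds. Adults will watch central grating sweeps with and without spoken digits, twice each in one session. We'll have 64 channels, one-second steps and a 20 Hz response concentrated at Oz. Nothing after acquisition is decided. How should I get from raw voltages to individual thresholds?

Every voltage is a difference, so I have to choose what to compare a sharply localized signal with. My instinct is to go far away and keep it all. But a comparison cancels only what both sides have in common, and close neighbors have the most background in common. Keeping the most signal needn't give the best ratio.

With the whole-head average, I'd retain posterior background and import any facial tension that the digits provoke. Lower z-scores could then pass for poorer sensitivity, or scatter could conceal a real change.

So I'll start with an occipital cluster, effectively a Laplacian, which can give higher z-scores and more reliable orientation thresholds. Once bad channels are repaired and the map shows a compact peak, I'll subtract the mean of Oz, O1, O2, POz and Iz. I'll average trials in time and score the 20 Hz amplitude against six bins on each side, skipping the adjacent ones. For each person and condition, I'll take the electrode with the best mean z over the stronger half. Going from strong to weak, the threshold is the last nonsignificant step with at least three of its four predecessors above 2.33. Finally, I'll rerun with the whole-head average to measure what we gained.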